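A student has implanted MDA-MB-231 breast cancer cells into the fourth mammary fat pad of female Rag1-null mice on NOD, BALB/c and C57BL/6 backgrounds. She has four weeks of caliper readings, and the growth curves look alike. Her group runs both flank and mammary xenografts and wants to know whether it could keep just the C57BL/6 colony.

**1. The usual approach compares hosts only at the tumor's natural site. What is its flaw?**

Site can decide whether a host effect shows. Strains that look alike in the fat pad can differ under the skin, where NOD tends to support larger tumors than C57BL/6. Her result applies only to her site, dose and time.

**2. What should she do before any colony is closed?**

She should randomize mice within each strain to flank or fat pad, matching sex, age, cell preparation and dose, and omitting Matrigel if engraftment allows. She should measure for four weeks and compare sites around day 21, before ulceration. She then models log volume (volume = length × width²/2) against strain, site, time and their interactions, with mouse as a random effect. Finally, she tests the strain-by-site interaction and reports each site's strain ratios with confidence intervals.

**3. Could future host comparisons use the flank alone?**

No. Losing host integrin α11 can slow fat pad growth without a detectable subcutaneous effect. Evidence in both directions is limited, so she should pilot both sites.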